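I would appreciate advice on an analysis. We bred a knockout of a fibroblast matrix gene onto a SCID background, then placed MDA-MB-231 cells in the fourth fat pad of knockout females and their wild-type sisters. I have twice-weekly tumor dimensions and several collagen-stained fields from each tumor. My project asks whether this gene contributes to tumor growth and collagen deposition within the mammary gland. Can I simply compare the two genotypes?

Yes, your design fits your question. A single site causes trouble when someone takes a null there to mean that the host makes no difference anywhere, or uses it to choose mice for another site. Flank and fat pad can each miss an effect that the other reveals. Your question is about the mammary environment itself, and your tumors grew there, so flank groups would not change the answer.

Convert the dimensions to volumes using length × width²/2. Fit log volume against genotype, time and their interaction, with a random effect for mouse, and account for litter if you used several. The interaction tests whether growth rates differ. Report the knockout to wild-type volume ratio and its confidence interval at your planned comparison day.

Score collagen blind to genotype, and nest fields within tumors so that extra images do not count as extra animals. Whichever way the results fall, describe them as applying to this line in the mammary fat pad, at your dose and over your observation period.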